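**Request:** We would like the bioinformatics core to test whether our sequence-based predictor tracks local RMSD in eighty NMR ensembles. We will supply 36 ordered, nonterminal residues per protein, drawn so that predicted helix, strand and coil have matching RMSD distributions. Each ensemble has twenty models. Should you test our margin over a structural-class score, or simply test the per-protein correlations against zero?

**Reply:** Pooling several kinds of residue can flatter a method, because telling the kinds apart earns credit whenever their typical values differ. Across whole proteins, coil varies most, so a loop detector correlates with RMSD, and we would normally ask you to beat a ranking of coil over strand over helix.

Your sampling removes the difference on which that depends. With the same RMSD distribution in each predicted class, knowing the class says nothing about a residue's rank. The class score would correlate at essentially zero, and subtracting it would add nothing.

We will take the second option, calculating Spearman's coefficient for each protein and testing the eighty values against zero with a Wilcoxon signed-rank test. We will report the median as performance on these selected residues.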